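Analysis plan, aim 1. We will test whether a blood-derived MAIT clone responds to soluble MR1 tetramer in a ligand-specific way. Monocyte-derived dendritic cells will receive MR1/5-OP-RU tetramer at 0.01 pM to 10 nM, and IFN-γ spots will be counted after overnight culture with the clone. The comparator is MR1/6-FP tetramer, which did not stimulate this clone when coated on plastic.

The usual choice would be to treat 6-FP as zero throughout. However, dendritic cells take up the reagent, and tetramer that is silent on plastic can then stimulate at high concentrations. We therefore anticipate a baseline with a possible late upturn. Because the evidence comes from one clone, we will locate any rise ourselves. Both tetramers will be titrated at matched doses with dendritic cells present and plotted separately against reagent-free cocultures. We will claim clean specificity only where 5-OP-RU stimulates and 6-FP stays at that background.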